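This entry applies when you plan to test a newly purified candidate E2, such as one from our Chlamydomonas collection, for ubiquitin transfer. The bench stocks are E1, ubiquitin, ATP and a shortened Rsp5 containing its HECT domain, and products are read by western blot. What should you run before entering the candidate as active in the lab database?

Most people first compare the full mixture with a no-E2 lane. That shows only that the preparation is required. Limited evidence from truncated human HUWE1 with Leishmania proteins shows that a noncatalytic variant can pass this test, so guard against that possibility with Rsp5.

1. Test loading with E1, ubiquitin and ATP alone, because partners can deplete the thioester. Look for an E2 shift that vanishes on reduction, and change E1 if none appears.
2. Add a lane with an equal concentration of folded, separately purified catalytic cysteine-to-alanine mutant. This is the key control, because it keeps the binding surface but removes the chemistry.
3. Repeat with a compatible RING ligase, which can separate active E2s from variants when a HECT ligase cannot.
4. Assay Ubc13 relatives with and without their variant partner, which can change the products. Check for monoubiquitination and free chains, since activity need not produce a smear.

Enter the candidate as active only if it loads and its product disappears with the mutant. If both smear, enter it as unresolved and try fresh preparations first.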